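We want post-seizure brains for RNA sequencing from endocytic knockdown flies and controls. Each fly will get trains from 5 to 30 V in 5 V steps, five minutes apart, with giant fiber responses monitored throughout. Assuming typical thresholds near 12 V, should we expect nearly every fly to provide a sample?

The usual fear is that preparations will die unnoticed, but your monitoring covers that. I'm more concerned that the strong stimuli reach only animals that have had weak ones. Responses often fade with exposure. In zebrafish given a kinase inhibitor daily, the target's phosphorylation can return to normal, possibly through feedback.

Your opening steps are that prior exposure, so expect fewer samples than the thresholds imply. Subthreshold trains can apparently protect flies despite five-minute rests, and unequally across genotypes. You could lose half the controls and most knockdowns, and sequence a selected minority, although the rest needn't have high thresholds.

Before collecting, randomly split each genotype between your ladder and one of just 20, 25 and 30 V, stopping at the first seizure. Compare the fractions seizing under both schedules. If the high start yields more, collect both genotypes that way.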